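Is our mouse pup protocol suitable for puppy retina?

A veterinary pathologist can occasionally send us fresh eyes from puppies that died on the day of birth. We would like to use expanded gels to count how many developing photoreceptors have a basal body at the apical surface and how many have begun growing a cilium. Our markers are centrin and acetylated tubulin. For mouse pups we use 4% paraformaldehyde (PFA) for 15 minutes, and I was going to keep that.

Yes, keep it. The reason to fix dog retina much longer is to protect outer segments, whose stacks of membrane discs end up fragmented and distorted when lightly fixed adult tissue is expanded. For those, you would use 4% PFA for 3 hours and then a full 24 hours in 2%.

Your material is from the day of birth, before canine photoreceptors have built their outer segments. You are scoring basal bodies and emerging cilia, so that reason does not apply.

Open the eye, fix for your usual 15 minutes, and carry on with your normal embedding, denaturation and staining. On the first gel, check that its diameter has increased about fourfold and that both markers clearly identify the basal bodies, as you would with any new tissue. Collect image stacks deep enough to include whole cilia, so that one pointing out of the focal plane is not scored as absent. Sample the same retinal region in every puppy too, since the center matures ahead of the periphery.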